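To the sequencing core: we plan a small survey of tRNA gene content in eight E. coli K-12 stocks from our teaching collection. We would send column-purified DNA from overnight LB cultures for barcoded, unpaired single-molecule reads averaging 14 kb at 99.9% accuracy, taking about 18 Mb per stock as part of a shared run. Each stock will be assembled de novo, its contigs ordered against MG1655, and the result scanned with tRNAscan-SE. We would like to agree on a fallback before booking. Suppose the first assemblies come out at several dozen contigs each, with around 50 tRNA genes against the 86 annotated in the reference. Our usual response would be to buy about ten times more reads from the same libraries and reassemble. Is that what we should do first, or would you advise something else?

I have 18 Mb over a 4.6 Mb genome, which is about 3.9-fold coverage from roughly 1,300 reads. Random sampling at that depth predicts about 26 contigs even if every overlap is detected, and more with realistic overlap requirements. Several dozen is therefore just what shallow sequencing should give.

The tRNA count makes me pause, because only about 2% of bases should go entirely unread, yet about 40% of the genes are missing. However, an assembler needs more than a single read to trust a region. About a quarter of the genome would have two reads or fewer, and discarding those stretches can also lose short pieces between them. Many tRNA genes sit in clusters and disappear together, so 50 is plausible from low depth.

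Could repeats be responsible, in which case more reads would help little? The rRNA operons are about 5 kb and the tandem tRNA arrays are much shorter, so accurate 14 kb reads should span them. The operons also hold too few tRNA genes to explain the deficit. Column purification can shear DNA, but the stated read length is sufficient. Overnight cultures should have little replication bias, and 99.9% accuracy would leave most genes of about 76 bases free of errors. Ordering against MG1655 should place nearly every substantial K-12 contig, and real loss of 36 tRNA genes across these stocks is not credible.

Extra depth eventually adds cost without closing anything, but fourfold is far below that point. Ten times more gives about 40-fold, where sampling gaps essentially vanish, and an ordinary library contains vastly more distinct molecules than that requires.

I would agree to the usual fallback of buying tenfold more reads from the same libraries and reassembling. I am confident it will give complete or nearly complete chromosomes, with tRNA counts close to the reference.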